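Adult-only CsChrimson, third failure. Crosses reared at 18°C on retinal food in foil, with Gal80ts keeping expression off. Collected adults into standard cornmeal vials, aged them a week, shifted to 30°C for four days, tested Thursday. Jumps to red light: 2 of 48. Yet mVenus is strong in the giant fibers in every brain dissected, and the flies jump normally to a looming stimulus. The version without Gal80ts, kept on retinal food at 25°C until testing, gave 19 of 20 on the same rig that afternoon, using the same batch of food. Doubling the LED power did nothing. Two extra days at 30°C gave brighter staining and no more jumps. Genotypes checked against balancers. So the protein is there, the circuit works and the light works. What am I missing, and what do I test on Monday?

You're most likely missing retinal in the adults. They went into standard cornmeal, so they had eleven days without supplement, and all their CsChrimson was made after the larval supply ended. The mVenus tag fluoresces whether or not retinal is bound, which explains bright staining with no benefit from more protein or light. Your positive control ate retinal until testing.

1. On Monday, split induced flies between fresh food with 0.4 mM all-trans retinal and food with ethanol vehicle alone. Keep both in foil at 30°C. Any left from last week will do.
2. Test some on Tuesday and the rest on Thursday, with your original LED power and the usual positive control. Recovery only on retinal settles it.
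3. Alongside, put some flies without Gal80ts on retinal at 30°C. This checks the much less likely possibility that the warm treatment weakens the response. Give all groups an hour at room temperature before testing.

If rescue is partial, repeat with retinal present throughout induction, so the protein has it as it is made, and try 1 mM if needed. If the warmed controls fail too, allow a day at 25°C before testing.

For future runs, start retinal food a day or two before the shift and replace it every two days, since it degrades with warmth and light.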